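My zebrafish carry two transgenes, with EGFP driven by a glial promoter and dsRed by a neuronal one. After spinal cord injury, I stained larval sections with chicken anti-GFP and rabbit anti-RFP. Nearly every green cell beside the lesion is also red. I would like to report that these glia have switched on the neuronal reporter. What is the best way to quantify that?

Start with injured siblings carrying only the EGFP transgene, stained with all antibodies and imaged identically. Certain rabbit anti-RFP antibodies also detect EGFP, so glia could appear double-labeled without making any dsRed. How often this happens is unknown, and red-only neurons do not exclude it.

If the siblings' glia are red, omit anti-RFP. If that removes the signal, validate another antibody or use native dsRed without anti-RFP, accepting lower sensitivity. Count double-positive glia per larva only once EGFP-only siblings score red-negative and dsRed neurons remain visible.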